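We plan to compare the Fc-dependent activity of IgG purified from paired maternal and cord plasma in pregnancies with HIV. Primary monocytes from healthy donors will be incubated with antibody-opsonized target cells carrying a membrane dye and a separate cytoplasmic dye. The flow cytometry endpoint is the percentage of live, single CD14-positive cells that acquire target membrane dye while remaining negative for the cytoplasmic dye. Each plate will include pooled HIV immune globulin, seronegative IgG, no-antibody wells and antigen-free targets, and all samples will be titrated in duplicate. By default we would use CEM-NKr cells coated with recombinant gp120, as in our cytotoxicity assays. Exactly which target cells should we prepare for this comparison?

I am measuring membrane transfer without cytoplasmic uptake, essentially trogocytosis, so I need targets that stay intact and carry the same antigen load for both members of each pair. Coated CEM-NKr cells suit that. CD4-bound gp120 hides the CD4 binding site, exposes CD4-induced epitopes and lacks gp41, but that defines which antibodies I am comparing without invalidating the comparison. Infected targets would add variable Env expression and uninfected bystanders coated with shed gp120.

Could something other than anti-gp120 produce a maternal–cord difference? Purification should remove antiretrovirals and complement, and titration by IgG concentration handles unequal total IgG. The singlet gate and cytoplasmic dye exclude most conjugates and whole-cell engulfment.

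What purification will retain is alloantibody. Pregnancy commonly induces anti-HLA IgG, and CEM-NKr is a human line expressing HLA class I. Those antibodies could drive membrane transfer with no gp120 involved. Pairing would not necessarily cancel this, because antibodies against paternal antigens can be absorbed by placental and fetal tissues, leaving less in cord plasma. I could mistake that for poor transfer of functional HIV antibody, and a seronegative IgG control would not reveal it.

The planned antigen-free targets would reveal it, however, provided they are the same cells and meet each individual IgG. That makes an HLA-knockout line hard to justify from the outset, since it would need fresh validation and could still carry other alloantigens. Subtracting background is reasonable when it is small, although I would not trust subtraction near saturation.

I would keep CEM-NKr, dual-label one batch, and split it into gp120-coated and mock-coated targets. I would run every maternal and cord titration against both on the same plate with the same monocyte donor, and treat pairs with strong mock-target activity as unresolved for HIV specificity. With the existing control used that way, I see little risk of mistaking alloreactivity for a difference in anti-gp120 activity.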